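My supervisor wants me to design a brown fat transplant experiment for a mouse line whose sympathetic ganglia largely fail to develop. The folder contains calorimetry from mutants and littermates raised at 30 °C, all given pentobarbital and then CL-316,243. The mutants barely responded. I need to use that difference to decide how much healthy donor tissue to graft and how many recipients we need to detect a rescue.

These recordings were made under pentobarbital in animals whose hearts and vessels also lack sympathetic drive. CL bypasses the nerves to fat, but oxygen still has to get there. The mutants probably can't offset the anesthetic's depression of circulation and breathing, so I might be planning to replace healthy tissue. Support for that explanation is limited, but I can check the deficit before anyone does surgery.

I'll repeat the challenge in awake mice, housed individually at 33 °C. They'll get 90 minutes to acclimate, saline to show the handling response, a common settling period, and then 1 mg/kg CL subcutaneously. I'll take mean expenditure at roughly 40–180 minutes minus settled baseline, adjust for body mass, compare within each sex, and review activity. Most of the gap could vanish, though some may persist.

I'll also compare respiration in fresh brown fat digests, adding CL (1.25 µM), oligomycin (1 µM), and FCCP (10 µM) in turn, and measure depot mass, UCP1, and respiratory chain proteins. Normal results would remove the rationale for grafting. If the tissue is deficient, I'll size the experiment from the awake difference.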